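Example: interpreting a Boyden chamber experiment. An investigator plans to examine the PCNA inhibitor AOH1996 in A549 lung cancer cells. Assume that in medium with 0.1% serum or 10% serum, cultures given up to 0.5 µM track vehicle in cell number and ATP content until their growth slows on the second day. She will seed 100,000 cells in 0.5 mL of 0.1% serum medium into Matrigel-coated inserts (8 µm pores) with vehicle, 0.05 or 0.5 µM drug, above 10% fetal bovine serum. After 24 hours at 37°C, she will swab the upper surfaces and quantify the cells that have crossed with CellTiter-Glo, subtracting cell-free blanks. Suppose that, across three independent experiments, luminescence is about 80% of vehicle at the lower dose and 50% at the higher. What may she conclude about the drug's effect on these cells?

The first thing to weigh with a PCNA inhibitor is whether fewer cells appear below the membrane simply because the drug killed them or stopped them dividing. To explain the higher-dose result, it would have to roughly halve the viable population within 24 hours. Yet treated cultures match vehicle in cell number until the second day, and they do so in both 0.1% and 10% serum. That covers the conditions on both sides of the membrane, including the possibility of greater free drug exposure in low serum. Her assay ends before growth diverges, and a slight early onset could not produce a twofold difference.

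A related concern is that CellTiter-Glo measures ATP, so the same number of crossed cells could give less light if the drug depleted their energy stores. ATP content also tracks vehicle over this period, however, so luminescence is a fair proxy for relative cell number. Matrigel contact would have to create a large new sensitivity to the drug to overturn either control, and nothing here suggests that.

The remaining limit concerns which step is affected. Crossing a coated insert requires attachment, movement toward serum and passage through the matrix, so a defect in any of these would lower the signal. That restricts her mechanistic claim without undermining the measurement. Parallel uncoated inserts would help distinguish a general migration defect from one specific to matrix penetration.

She may conclude that AOH1996 reduces A549 invasion through Matrigel in this assay in a dose-dependent manner, by about 20% at 0.05 µM and 50% at 0.5 µM over 24 hours, and that cell death or slower proliferation does not account for the reduction. The experiment does not by itself establish that the effect is mediated by PCNA or that the drug would reduce metastasis in vivo.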